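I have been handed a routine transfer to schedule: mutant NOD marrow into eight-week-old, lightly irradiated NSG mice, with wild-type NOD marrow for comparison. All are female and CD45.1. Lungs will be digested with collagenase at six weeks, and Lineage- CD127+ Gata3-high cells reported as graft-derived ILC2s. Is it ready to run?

The claim of origin rests entirely on the host's reputation for lacking these cells. But an animal without a mature cell type may retain immature cells that share its markers, and a broad definition counts them in. With CD45.1 on both sides, any such NSG cells would raise my mutant count, perhaps disguising total failure as a partial defect.

The related Rag2-/- Il2rg-/- host can retain lung Lineage- CD127+ cells, some Gata3-high but without ST2 or CD25. Findings vary between labs even for that strain, so for NSG I can only suspect it and look.

Before booking, I will add irradiated, untransplanted NSG littermates and require ST2 and CD25 in the final gate. It should be essentially empty in those mice and clearly filled by wild-type marrow. I will compare absolute counts, confirm engraftment by B cells, and leave Gata3-only cells unassigned unless I genotype them.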